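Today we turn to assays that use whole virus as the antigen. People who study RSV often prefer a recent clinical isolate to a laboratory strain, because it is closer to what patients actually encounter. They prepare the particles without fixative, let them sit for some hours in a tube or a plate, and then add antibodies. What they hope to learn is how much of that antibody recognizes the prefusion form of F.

Where should the virus spend those hours? Your instinct says the fridge, yet many RSV isolates keep better at 20 °C. Chill a sensitive one for a day and much of its prefusion signal can go. It still attaches to cells and has just as much F, so routine checks reassure you while you probably undercount antibodies.

Your default, then, is PBS, a steady 20 °C, one or two hours, and immediate use. Stay brief, because there is decay at that temperature as well.

This advice rests on narrow evidence, so ask your own isolate. Split it between 4 °C and 20 °C, and sample at the start, at your working time, at half a day and at a full day. In triplicate, measure prefusion F with AM22 and total F with palivizumab. With blanks subtracted, those are P and T. Follow P/(P + T), divided by its starting value, and favor the condition nearest one that gives enough signal.

If you also need infectious virus, titrate it separately. Prefusion signal can outlast infectivity, and rewarming will not bring infectivity back.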